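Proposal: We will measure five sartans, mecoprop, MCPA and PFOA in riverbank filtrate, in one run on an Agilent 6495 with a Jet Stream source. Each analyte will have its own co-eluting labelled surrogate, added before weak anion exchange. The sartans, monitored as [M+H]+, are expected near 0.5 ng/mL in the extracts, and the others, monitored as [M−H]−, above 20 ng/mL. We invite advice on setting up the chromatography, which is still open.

Review: Extraction losses are the usual objection to so mixed a panel, but surrogates added beforehand will correct for those.

I am more interested in the fact that unlike chemical families must share one mobile phase. It is tempting to settle a shared condition by a rule of thumb, or by trying one convenient analyte. Yet families can differ greatly in how much they care, and an indifferent one gives no warning about a sensitive one.

Here the rule of thumb would assign formic acid to protonated ions and fluoride to negative ones. A trial on mecoprop would show little difference and seem to justify the acid. The authors could then forfeit some 90% of the signal from their scarcest targets, and credit the riverbank with removing drugs that were still present.

On this source, most sartans respond about ten times better in 1 mM ammonium fluoride than in 0.1% formic acid. Phenoxy and perfluorinated acids differ by only 20–40%. This contrast is unexplained and comes from a single laboratory, so I recommend starting with fluoride and verifying it. Make replicate 2 µL injections of a 5–10 ng/mL mixture with each additive, since a stronger standard may saturate and conceal the gain. Flush well at the changeover, and keep the windows wide because retention moves with pH. Divide the mean fluoride area by the mean formic acid area for every compound, and let the strongly affected sartans determine the additive for the whole run.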